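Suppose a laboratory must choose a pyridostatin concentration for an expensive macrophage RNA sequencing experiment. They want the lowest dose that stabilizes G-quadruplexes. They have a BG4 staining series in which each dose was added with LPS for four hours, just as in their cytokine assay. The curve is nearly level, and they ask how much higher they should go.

LPS can flatten the BG4 response when it accompanies or precedes pyridostatin, even at doses that suppress cytokines. This curve therefore gives no reason to go higher. Have them repeat the four-hour series in unstimulated macrophages, dividing each mean nuclear intensity by the vehicle mean in three independent experiments. They should choose the lowest dose that consistently exceeds one and also preserves viability with LPS, which can increase toxicity. Since this behavior is documented in only one line, running the LPS series alongside will show whether it applies to theirs.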